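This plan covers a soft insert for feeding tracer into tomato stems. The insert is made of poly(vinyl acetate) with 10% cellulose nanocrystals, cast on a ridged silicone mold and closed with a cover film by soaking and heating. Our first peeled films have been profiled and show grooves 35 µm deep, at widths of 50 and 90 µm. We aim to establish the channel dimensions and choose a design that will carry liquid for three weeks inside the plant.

The primary outcome will be channel height in cross-sections of bonded inserts. Profiles of peeled films show only how well the mold was copied, and sealing can remove half to three quarters of that depth.

To limit this loss, new films will remain on their molds after drying and be pressed between PTFE sheets at 90 °C for one hour, then cooled and released. Covers will be pressed on their casting slabs. We will adopt the lowest pressure that keeps test channels intact. Layers will be soaked overnight in deionized water at 20 °C and bonded at 50 °C for 15 minutes.

For each insert sectioned, we will divide bonded height by open depth. Inserts for use must bubble only at their outlets when air is passed through them under water.

The 50 µm design is our default, because wide, wet roofs can adhere to the floor despite pressing. This guidance comes from a 15% composite and sparse animal evidence, so we will include unpressed controls and recheck flow and cross-sections at both widths after three weeks in stems.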